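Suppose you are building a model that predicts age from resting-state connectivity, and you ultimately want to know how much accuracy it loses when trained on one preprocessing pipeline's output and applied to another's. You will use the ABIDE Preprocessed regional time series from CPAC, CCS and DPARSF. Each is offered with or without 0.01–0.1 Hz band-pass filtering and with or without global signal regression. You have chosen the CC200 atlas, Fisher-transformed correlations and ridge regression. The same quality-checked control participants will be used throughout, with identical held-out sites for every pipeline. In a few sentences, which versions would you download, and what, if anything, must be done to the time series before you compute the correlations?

The aim is to measure the accuracy lost when only the pipeline changes. Participants, atlas and held-out sites are already fixed, so the remaining choice is to hold filtering and global signal regression constant too. Otherwise their effects would be counted as pipeline effects.

Correlating regional signals directly assumes that they have already been cleaned and describe the same regions. These derivatives have been through motion correction, nuisance regression and registration, and the filtered versions have the conventional resting-state band. Nothing in the design departs from that ordinary use. Filtering or regressing again would alter the very outputs being compared.

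The pipelines may deliver signals with different means and units, but Pearson correlation removes both, so standardizing the time series would change nothing. They may also discard different numbers of initial volumes. That would matter if I were matching time points across pipelines, but each correlation matrix is computed within one file. Repetition times differ between sites, yet the band is specified in hertz and the same sites appear in every comparison.

Global signal regression shifts the distribution of correlations considerably, and either setting could be defended. Leaving it out retains the differences in how each pipeline handles widespread noise, which are part of what a transferred model would face. The result will apply to that setting.

What could produce a spurious loss is a mismatch in features. Ridge weights belong to particular edges, so a dropped or misread column would scramble predictions. A region with no coverage could also give a constant signal and undefined correlations.

I would download the CC200 time series with band-pass filtering and without global signal regression, labelled filt_noglobal, for all three pipelines, and compute the Fisher-transformed correlations with no further signal processing. Beforehand, I would confirm that every file loads with the same 200 regions in the same order, and remove any region with constant or missing values from all three pipelines alike. I am confident that this gives a fair comparison, with the loss measured against the model trained and tested within the same pipeline on the same held-out sites.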